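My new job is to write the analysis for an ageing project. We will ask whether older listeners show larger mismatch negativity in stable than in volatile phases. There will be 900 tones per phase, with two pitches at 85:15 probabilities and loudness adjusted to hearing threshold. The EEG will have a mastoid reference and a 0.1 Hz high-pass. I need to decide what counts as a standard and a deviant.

What am I really estimating? It is a change in a contrast, from a recording of fixed length, and my definitions determine how much of that recording survives. Tight definitions feel rigorous, but each exclusion makes a mean less certain. A change in a contrast inherits the uncertainty of four means, so it runs short of data well before the contrast does.

For independent tones, a minimum run of k gives about N(pᵏq + qᵏp) deviants. The familiar k of five gives me 60 per phase before rejection, with drift left in. I would see a mismatch response, but could miss its modulation, and we might announce that older brains no longer track volatility. Harder filtering could reduce the noise, though it can also distort the components I want to measure.

So I'll keep the filter and require just two identical predecessors in both phases. That gives about 115 deviants each, and choosing the third tone of every run gives a comparable number of standards. I'll confirm those counts in the real sequences, and match preceding run lengths across phases to see whether local repetition explains any difference. The case for two rests on young men, so I can't assume the same effect size here. I'll prespecify two as primary and show its confidence interval beside the five-tone one.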